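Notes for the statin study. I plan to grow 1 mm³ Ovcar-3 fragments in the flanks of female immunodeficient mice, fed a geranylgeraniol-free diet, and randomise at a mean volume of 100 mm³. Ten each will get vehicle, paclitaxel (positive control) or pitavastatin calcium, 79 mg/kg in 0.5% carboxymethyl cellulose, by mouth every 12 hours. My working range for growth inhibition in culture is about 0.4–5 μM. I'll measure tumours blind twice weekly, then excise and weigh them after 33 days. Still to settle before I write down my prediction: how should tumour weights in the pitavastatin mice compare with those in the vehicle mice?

Tumours from the pitavastatin mice should weigh clearly less than those from the vehicle mice at day 33. They may even shrink, though I am less sure of that than of slower growth.

Inhibiting HMG-CoA reductase deprives the cells of geranylgeranyl pyrophosphate, which they need to anchor Rho, Rab and related proteins to membranes. Sustained depletion stops growth and triggers apoptosis. Dietary geranylgeraniol could bypass the block, but my diet removes that supply.

Will enough of an oral suspension reach the tumours and stay there? With about 440 g per mole of pitavastatin, each dose is roughly 180 μmol/kg. As a crude estimate, just 3% of that spread evenly through the body would give about 5 μM, the top of my culture range. Liver uptake and protein binding will lower the free concentration, though serum in culture also binds the drug. Pitavastatin is well absorbed for a statin, undergoes little cytochrome P450 metabolism, and will be replenished every 12 hours. Exposure would have to be very poor for so large a dose to do nothing. Troughs between doses may limit the size of the response, but are unlikely to erase it.

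I'll compare final weights between the groups of ten, reporting the ratio and its confidence interval, with paclitaxel confirming that the model responds. My prediction is that the blinded volume curves will separate during treatment and the pitavastatin tumours will be substantially lighter at excision.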